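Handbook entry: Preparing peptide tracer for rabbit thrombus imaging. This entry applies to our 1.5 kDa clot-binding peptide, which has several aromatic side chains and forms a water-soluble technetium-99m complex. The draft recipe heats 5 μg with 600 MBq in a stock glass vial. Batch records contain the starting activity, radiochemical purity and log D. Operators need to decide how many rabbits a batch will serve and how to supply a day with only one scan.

1. **Assume that under 120 MBq will come out of the draft preparation until you have measured it.** At this peptide mass, untreated glass can capture upwards of 80% of the product. Overall hydrophilicity does not stop aromatic regions from sticking, and a clean chromatogram says nothing about the wall. This allowance has little evidence behind it, so replace it with your own result.

2. **Begin development in silanized vials with 5, 15 and 30 μg of peptide.** Surface treatment and unlabeled carrier are used to reduce the labeled fraction lost. Match the working volume and heating, and run one stock vial alongside, because the benefit of each change is uncertain.

3. **Assay both the removed solution and the empty vial.** Divide the solution's decay-corrected activity by the starting activity to obtain recovery. This is the essential number missing from the batch records. If it is already high in stock glass, keep that glass.

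4. **Work out molar activity for each mass.** Use nmol = 1000 × μg / molecular weight, then GBq/μmol = MBq / nmol. Here, 15 μg is 10 nmol and gives 60 GBq/μmol. Mass and activity must be chosen together because both affect how much peptide a rabbit receives.

5. **Check biodistribution before purifying away carrier.** With tumor tracers, uptake can be greatest at an intermediate molar activity, so extra peptide is not automatically harmful. Clots may behave differently. Compare low, middle and high values, and log the mass injected per rabbit.

6. **Confirm the chosen recipe at full size.** It must recover reproducibly and fall within the useful molar activity range. Multiply starting activity by recovery, purity and the decay factor, then divide by the dose per rabbit to set bookings.

7. **For a single scan, draw a portion of a normal batch.** Shrinking the peptide amount lets the glass claim a larger share.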